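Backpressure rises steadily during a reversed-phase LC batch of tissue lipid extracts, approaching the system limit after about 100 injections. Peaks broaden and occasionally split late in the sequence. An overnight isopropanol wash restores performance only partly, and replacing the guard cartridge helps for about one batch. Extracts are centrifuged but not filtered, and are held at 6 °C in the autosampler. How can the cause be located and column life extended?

Particles are probably blocking the inlet, either carried over or precipitating at 6 °C, with retained neutral lipids explaining the partial recovery in isopropanol.

1. Measure pressure while removing the column, then the guard. The abnormal drop locates the blockage, while persistently high pressure implicates the injector or tubing.
2. Chill an extract overnight and spin it. A pellet that redissolves on warming suggests lipid, so dilute further or try 15 °C.
3. For insoluble debris, spin at 16,000 g for ten minutes, transfer carefully and fit a 0.2 µm inline filter.
4. End each gradient with five column volumes of 90:10 isopropanol and acetonitrile, and halve the load if sensitivity allows.

Change guards at a 15% pressure rise. If splitting persists, backflush to waste where permitted, or replace the column.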